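A fly geneticist would naturally assume that arrested larvae which moult after eating cholesterol have been rescued. But a broadly weakened hormone pathway can manage that single moult, probably on residual enzyme activity. Following the larvae to later stages shows how little has been repaired.

A virologist might equally trust particle counts when dosing a preparation that interferes with influenza. Equal counts can conceal very unequal protection, probably because particles missing the interfering segment register too. Both tallies admit failures as successes.

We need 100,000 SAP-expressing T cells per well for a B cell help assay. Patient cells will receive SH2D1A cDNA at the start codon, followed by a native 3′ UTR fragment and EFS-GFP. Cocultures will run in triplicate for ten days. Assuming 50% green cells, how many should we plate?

The calculation borrows its denominator from an undemanding test, which inflates the effective dose. Green cells correspond to moulted larvae or counted particles, and need not contain SAP. Plating 200,000 could supply almost no corrected cells.

That is a real risk at SH2D1A, where a separately promoted reporter can leave the upstream cDNA essentially silent, with either this UTR or a bGH polyA. Promoter interference is suspected. Plating more cannot compensate, so use stop-free cDNA-P2A-GFP without an internal promoter, which expresses normally. Stain a pilot for SAP, then divide 100,000 by the measured positive fraction. If that is 0.4, plate 250,000 per well.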